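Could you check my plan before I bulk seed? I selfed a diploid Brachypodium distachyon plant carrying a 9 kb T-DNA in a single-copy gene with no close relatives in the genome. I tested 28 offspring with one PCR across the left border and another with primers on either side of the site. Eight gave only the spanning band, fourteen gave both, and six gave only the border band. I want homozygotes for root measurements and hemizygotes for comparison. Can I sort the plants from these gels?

Yes, sort them as they stand. The eight with only the spanning band are wild type, the fourteen with both bands are hemizygous, and the six with only the border band are homozygous.

Two bands can mislead when a gene has a homeolog or close paralog. Once both target alleles are interrupted, the spanning primers may copy that relative, giving a homozygote a band of wild-type size. In that setting you would sequence the band from the plant being scored, and suspect an abnormal insertion if it matched the target but the family lacked homozygotes. Your gene has no close copy to supply such a band, so the extra sequencing is unnecessary. Your counts also sit near the expected 7:14:7.

Check that the water controls were blank, label the plants, and harvest each one separately. Bulk the homozygotes for the root work, with their wild-type siblings as controls. Seed from the hemizygotes will segregate again, so use the same two reactions to pick hemizygous seedlings for your comparison.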